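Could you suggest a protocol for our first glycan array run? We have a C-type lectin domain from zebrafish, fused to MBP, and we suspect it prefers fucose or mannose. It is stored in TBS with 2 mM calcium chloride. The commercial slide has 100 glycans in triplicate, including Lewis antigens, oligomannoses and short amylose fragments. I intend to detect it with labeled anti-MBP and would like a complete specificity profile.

Your key decision is how to keep MBP off the amylose fragments, and I would use maltotriose. The customary 10 mM maltose saturates the tag in solution, at some 10,000 times its Kd, yet can leave convincing false hits on chains of three or more glucoses. Maltotriose is about a sixfold stronger competitor.

1. Add 0.1% BSA and **10 mM maltotriose** to your calcium-containing TBS at pH 7.4.
2. Precomplex the fusion and antibody in it, allowing 15 minutes before loading. Check that the antibody accepts ligand-bound MBP.
3. Wash in calcium-containing TBS with **1 mM maltotriose**, twice with 0.01% Tween-20 and once without, then spin dry.
4. Include matched MBP-only samples with and without competitor. Should amylose signals survive blocking, reduce the protein or increase the wash maltotriose.
5. Report only glycans that bind in all triplicates and are blank with blocked MBP.

Those controls matter because the recipe is untested in TBS and the wash level is provisional. To cover α-glucans in your profile, you will need a different tag, since maltotriose could inhibit the lectin too.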